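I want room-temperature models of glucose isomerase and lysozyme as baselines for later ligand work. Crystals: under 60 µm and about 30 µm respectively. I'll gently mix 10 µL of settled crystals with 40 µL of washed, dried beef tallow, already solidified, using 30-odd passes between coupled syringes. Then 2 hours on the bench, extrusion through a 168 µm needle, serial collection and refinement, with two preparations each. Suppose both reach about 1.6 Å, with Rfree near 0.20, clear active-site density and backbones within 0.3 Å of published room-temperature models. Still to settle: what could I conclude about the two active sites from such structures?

Let's start with what viscous delivery relies on. It grew up around membrane protein crystals in lipidic cubic phase, then extended to soluble proteins in greases. The crystals must survive mixing and keep their mother liquor, and the carrier must stay out of the protein.

Could tallow fail us there? We mix it already solid, so there is no heat shock. It is mostly water-insoluble triglyceride, which has little ability to draw water out or enter solvent channels, and washing reduces soluble impurities. Shear or dehydration severe enough to matter should degrade diffraction or shift the cell. Reaching 1.6 Å after two hours, with backbones matching independent room-temperature models, is good evidence against both. An ordered fatty acid occupying either site should also show in the clear density.

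The more local question is what each site contains. Glucose isomerase has two metal sites whose occupancies depend on the mother liquor and whose details can respond to X-ray dose. It also readily binds polyols from storage solutions. Backbone agreement won't settle these points, so we inspect omit maps and coordination distances. These are ordinary modelling checks and give us no reason to suspect the fat.

We could conclude that both active sites retain their usual room-temperature architecture, with no evident carrier distortion, and are sound baselines for ligand work. We can describe Glu35 and Asp52 in lysozyme, the isomerase's metal environment, and ordered waters, though not protonation or activity. We should keep buffer, handling and dose matched for the complexes, adding ligands before embedding because lipophilic ones may partition into tallow.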